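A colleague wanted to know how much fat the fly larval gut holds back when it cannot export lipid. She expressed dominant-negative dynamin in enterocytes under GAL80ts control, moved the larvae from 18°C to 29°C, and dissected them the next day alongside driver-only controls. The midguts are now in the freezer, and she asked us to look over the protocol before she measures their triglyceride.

Most people would also induce for a day, expecting more time to give more fat. With dynamin, however, retention is temporary. Droplets build up over 3 to 6 hours and are strongly reduced by 24, possibly because uptake fails too, although that is untested. Her frozen guts could therefore show normal or low triglyceride despite a successful block. She should collect new guts and identically shifted controls at about 6 hours. Because this timing rests on qualitative images of second instars, she should confirm it first with a Nile red time course.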